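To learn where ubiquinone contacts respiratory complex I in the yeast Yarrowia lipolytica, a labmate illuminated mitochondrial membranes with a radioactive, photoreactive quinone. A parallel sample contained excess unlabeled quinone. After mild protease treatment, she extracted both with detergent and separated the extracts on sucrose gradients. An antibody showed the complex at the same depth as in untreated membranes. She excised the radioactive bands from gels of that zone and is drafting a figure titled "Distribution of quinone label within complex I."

Identify the competable bands throughout each gradient, and compare them with an unfractionated digest, before drawing this figure. Proteolysis followed by detergent can free a substantial labeled piece while the remainder sediments much as before. A loss of roughly a tenth of the mass may move the peak by only about one fraction in twenty, and the antibody follows only material bearing its epitope.

Begin with matched gradients of undigested membranes and both digests. Put all fractions, including resuspended pellets, on gels and record stain and radioactivity. Use mass spectrometry or N-terminal sequencing on every band that excess quinone suppresses. Mitochondria contain other quinone-binding proteins, so neither a band's depth nor its response to competitor reveals its origin. A piece of complex I could lie among those proteins in the upper fractions.

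Alongside this, label purified complex I, digest it and apply the mixture straight to a gel. A labeled product that is missing from the gradient peak points to shedding, with the caveat that purified enzyme may react or be cut differently. Shedding has little documentation and may not occur in this enzyme, which is why the comparison is useful.

Measure each fragment wherever it is found. Its specific labeling per unit mass is label divided by stain without competitor, minus the same quotient with competitor. For the distribution figure, instead total its competable radioactivity over all fractions, scaled for the amount loaded, and divide by the total for all complex I fragments. Check that total against the undigested enzyme. If material outside the peak cannot be measured, the title must refer only to label recovered in the peak.

Finally, align labeled and unlabeled fragments on their subunits, grouping precursors with products and marking size-based ends as approximate. Several labeled regions could surround one cavity, and their intensities do not indicate affinity.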